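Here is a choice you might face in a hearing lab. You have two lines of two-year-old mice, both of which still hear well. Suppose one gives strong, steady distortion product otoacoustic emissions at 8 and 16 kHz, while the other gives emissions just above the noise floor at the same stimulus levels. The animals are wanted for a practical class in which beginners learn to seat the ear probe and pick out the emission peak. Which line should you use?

You may remember that old mice with good hearing can keep nearly youthful emissions while losing many outer hair cells from the apex. That matters whenever someone takes a steady amplitude as proof that the cells survive. But look at what these animals are for. The class needs a peak that beginners can find, and nobody is drawing a conclusion about cell numbers. The recordings measure exactly the property you need, and histology would add nothing to the choice. Use the line with the strong emissions, at the settings you tested.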